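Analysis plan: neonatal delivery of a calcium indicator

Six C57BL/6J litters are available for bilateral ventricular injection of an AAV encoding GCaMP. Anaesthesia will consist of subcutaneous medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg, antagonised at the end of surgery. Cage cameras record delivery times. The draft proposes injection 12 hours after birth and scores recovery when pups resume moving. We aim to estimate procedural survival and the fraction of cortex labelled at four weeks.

Injection will be moved to 54-60 hours after delivery of the last pup, within a permitted range of 48-72 hours. Although younger brains generally allow wider spread, this regimen is expected to be lethal throughout the first two days. No 12-hour or one-day group will therefore be included.

Return of movement will be recorded only as waking. Pups treated too young can revive promptly and die 12-24 hours afterwards, so the draft endpoint would count fatal procedures as successes. Early survival will equal the number alive at 24 hours divided by the number anaesthetised, reported for each litter. Breathing, colour and milk spots will be assessed repeatedly over that period, including at night, then daily, and later deaths will also be reported.

Since support for the age limit is sparse, a few pups from one healthy litter will be treated first. Further litters will proceed only after these have fared as well as untreated littermates for at least 24 hours.

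Labelled cortical area will be analysed separately. Poor coverage will prompt changes to capsid, titre or injection sites while the age window stays fixed.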